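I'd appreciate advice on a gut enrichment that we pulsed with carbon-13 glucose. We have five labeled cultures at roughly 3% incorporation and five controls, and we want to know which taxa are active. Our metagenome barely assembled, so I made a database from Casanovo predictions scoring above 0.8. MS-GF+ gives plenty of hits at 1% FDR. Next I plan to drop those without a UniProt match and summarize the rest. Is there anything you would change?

I would go back and rebuild the database at above 0.99. At 0.8 you admit many imperfect readings that weigh the same as a real peptide. Having been fitted to your data, some take that peptide's spectra while looking convincing against decoys. Your UniProt step would delete most of them, but the true sequences would stay unidentified. Others would match the wrong taxon and remain.

At 3% label you can pool predictions from all ten cultures. Apply the new cutoff, turn cleavage off, rerun MS-GF+ at 1% FDR and pass the results to MetaProSIP. Do the same at 0.95 and 0.995, since 0.99 has only limited testing behind it.

Judge each run by its number of labeled peptides present in at least two cultures and matching likely gut organisms, and use the best. Compare it with your current run spectrum by spectrum, looking for unmatched sequences replaced by recognizable ones. Those recoveries can exceed what the tighter cutoff costs. Then assign lowest common ancestors, with leucine and isoleucine merged and three replicated peptides per taxon.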